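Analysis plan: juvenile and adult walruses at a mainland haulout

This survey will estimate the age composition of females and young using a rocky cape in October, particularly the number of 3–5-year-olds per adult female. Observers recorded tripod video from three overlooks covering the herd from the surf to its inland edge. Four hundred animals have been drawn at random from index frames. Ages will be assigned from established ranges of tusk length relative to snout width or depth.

The natural first move would be to pause at each animal's first clear pose and measure it. That would probably inflate our juvenile ratio, because tilts too subtle to recognize in isolation shorten tusks and carry adults below the class boundary.

Scorers will instead review 40 seconds on each side of the index frame for every animal, including those already well posed. They will measure the frame in which the tusk lies most nearly parallel to the image plane, dividing by snout width in frontal views or depth in lateral views. Adult status, meaning six years or older, begins at 0.65 and 1.05, respectively.

Frame choice could alter around a third of fine classifications. Broad groups are much steadier overall, although apparent 3–5-year-olds remain vulnerable. These expectations are too weakly supported to serve as correction factors, so a subsample will also be scored at the first clear pose. We will report, by initial class, the share reassigned and the mean signed shift with a bootstrap interval, and merge unstable classes.

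Animals with one usable frame, or only a visual assessment, will be retained as 0–2, 3–5 or 6+ years. Single-frame ages will be reported as likely underestimates.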